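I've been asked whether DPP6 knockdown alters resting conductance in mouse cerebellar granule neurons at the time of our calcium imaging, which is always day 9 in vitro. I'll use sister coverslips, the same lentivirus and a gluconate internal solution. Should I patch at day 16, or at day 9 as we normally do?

An early endpoint can hide a response that comes later. Sulfonamide-resistant E. coli mutants, for example, are missed on two-day plates because their colonies need longer. DPP6 knockdown also changes conductance much more at two weeks than at days 8–10, probably as the neurons mature.

But that misleads only when the early value is taken for the eventual one. My question concerns the cells as they are during imaging. However much the effect grows afterwards, it can't change what was true on day 9, and day 16 would describe different conditions.

I'll patch on day 9, interleave knockdown and control cells, and report the difference for that age.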